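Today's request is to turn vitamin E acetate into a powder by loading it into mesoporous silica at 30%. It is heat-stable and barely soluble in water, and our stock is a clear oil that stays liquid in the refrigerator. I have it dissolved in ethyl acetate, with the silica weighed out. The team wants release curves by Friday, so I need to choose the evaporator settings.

Evaporating at 40 °C under vacuum is the natural first choice. Is there any reason to avoid it? With fenofibrate there would be, because it leaves crystals and slows release, probably through saturation before the drug enters the pores. There I would boil at atmospheric pressure and save vacuum for drying, before changing solvent or lowering the loading.

But my compound is liquid even when cold, so it cannot crystallize in this flask. I will use 40 °C under vacuum, dry the powder, check residual solvent and measure release as usual.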